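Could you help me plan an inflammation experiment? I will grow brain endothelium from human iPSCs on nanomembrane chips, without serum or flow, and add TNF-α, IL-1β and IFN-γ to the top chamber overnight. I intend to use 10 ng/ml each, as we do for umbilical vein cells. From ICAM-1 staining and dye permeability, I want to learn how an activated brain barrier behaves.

Staining comes from surviving cells, while dye also passes wherever cells have gone, so your dose risks measuring destruction. In this model, 10 pg/ml each activates with some leak, 25 disrupts most barriers, and 50 to 100 visibly removes cells. That is established for only one line, so pilot 0, 1, 10, 25, 50 and 100 pg/ml beside your intended dose. Check live coverage, then permeability against untreated chips, before interpreting ICAM-1. Start your activation work at 10 pg/ml each, and lower it if you see cell loss or unwanted leak.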